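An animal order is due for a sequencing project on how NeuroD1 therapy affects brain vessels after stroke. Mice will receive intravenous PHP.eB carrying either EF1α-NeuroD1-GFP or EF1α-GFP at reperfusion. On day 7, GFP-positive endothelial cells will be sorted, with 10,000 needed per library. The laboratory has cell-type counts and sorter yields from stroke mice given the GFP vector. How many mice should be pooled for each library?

Start with how a cell comes to be counted. Let n(c) be the number of recoverable cells of type c, a(c) the probability that the vector enters one, and d(c) the probability that it then survives and fluoresces detectably. The labeled count is

L(c) = n(c) × a(c) × d(c).

Summing over types gives Y, the GFP-positive yield per mouse. The endothelial fraction is f = L(endothelium) / Y. Collecting R cells therefore takes

N = R / (Y × f) mice, rounded up.

Borrowing Y and f from the reporter assumes that cargo leaves these terms unchanged. Yet PHP.eB enters through endothelium, which both stroke and a transcription factor can alter. Thus Y and f belong to a particular construct, disease state and day.

The fraction can overturn the whole budget. For this design, provisionally expect about half with GFP alone and about one in a hundred with NeuroD1. If Y were hypothetically 20,000 for both, a library would need one control mouse but fifty treated mice. Those fractions rest on limited evidence, so obtain your own before ordering.

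1. Pilot the exact NeuroD1 construct in stroke mice at the planned dose, route and time, with stroke and healthy reporter groups. Trace lineage independently, since identity may change.
2. Examine days 3 and 7, plus any later endpoint. Co-stain GFP with NeuroD1, CD31, NeuN, GFAP, Iba1, Olig2 and the receptor Ly6A.
3. Record densities and fractions in core, peri-infarct and contralateral tissue, because a smaller infarct changes n(c).
4. Confirm Y and f by cytometry and calculate N for each arm.
5. Test GFP-negative endothelium for cargo RNA and vector genomes, since counts cannot separate low a(c) from low d(c).

If N is impractical, consider sorting both arms on CD31 regardless of GFP. Substituting total GFP-positive pools would confound treatment with cell type.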